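"The worm was rescued, so the gene works in the excretory cell." That sounds reasonable if you restored the gene using glt-3, a promoter described as specific to that cell. Yet in embryos this promoter is also active in other tissues, any of which might have supplied what the hatchling needed.

Calling something specific only summarises the places and times at which people have looked.

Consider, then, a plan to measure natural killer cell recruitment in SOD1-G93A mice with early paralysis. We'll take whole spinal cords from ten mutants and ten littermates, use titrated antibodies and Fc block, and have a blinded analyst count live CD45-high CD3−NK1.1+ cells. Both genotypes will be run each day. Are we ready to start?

All that care still leaves identity hanging on one marker under new conditions, where other cells may contribute to the total. Put NK1.1 in place of the promoter, and degenerating cord in place of the embryo. The other contributors are now myeloid cells, and they could give us apparent recruitment without one additional innate lymphocyte.

Microglia in these cords can be NK1.1-positive, and their upregulation of its gene, Klrb1c, suggests that blocking won't help. Does gating on high CD45 save us? No, because CD45-high F4/80+ myeloid cells can be positive too.

The literature is divided, so examine your own animals. Before starting, add CX3CR1 and F4/80, and backgate to see how much of the population is myeloid. Exclude those cells, and require both NKp46 and CD49b on whatever you call an NK cell.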